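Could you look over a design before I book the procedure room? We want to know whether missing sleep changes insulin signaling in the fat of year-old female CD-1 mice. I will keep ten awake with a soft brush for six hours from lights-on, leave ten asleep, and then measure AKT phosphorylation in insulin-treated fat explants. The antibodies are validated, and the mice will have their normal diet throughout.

Leaving chow available is customary, but it doesn't guarantee equal energy balance, which fat senses. Young males can lose about 5% of their weight during this procedure. Results differ among labs, so test your females.

1. Begin by measuring food eaten and weight change from two time-matched baseline days.
2. Should weight drop, go beyond pair-feeding, because waking costs extra energy. Include fasted sleepers, or supplement the brushed mice alongside diet-matched controls.
3. Should eating increase, match intake or empty both groups' hoppers. Check weight even then, as a deficit remains possible.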